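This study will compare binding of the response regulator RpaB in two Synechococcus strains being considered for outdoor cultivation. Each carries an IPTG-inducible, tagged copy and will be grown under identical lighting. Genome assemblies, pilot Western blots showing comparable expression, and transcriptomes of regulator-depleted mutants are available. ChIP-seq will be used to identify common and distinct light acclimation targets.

Both strains will be sampled at two induction levels, with phosphorylation measured at each. Comparable expression is insufficient because phosphorylated fractions can lie about fivefold apart, obscuring targets in either background.

The lower dose will be one that produces clean peaks, and the upper will be approximately four times greater. Immunoblots must confirm increased protein. Cold, unboiled extracts will be separated on Phos-tag gels beside a heated control, and the fraction calculated as shifted/(shifted + unshifted). Fraction times abundance will serve only as a rough indication of which strain needs stronger induction.

Replicated ChIP-seq will proceed in parallel across all conditions, with uninduced and untagged controls. Every peak must exceed fourfold enrichment at an irreproducible discovery rate below 0.05. A site qualifying in each strain at either level will be classed as common. Results will also be tabulated by dose.

Activity will not be inferred from the number of peaks. We will compare enrichment at corresponding sites, analyzing promoter and non-promoter locations separately, and search for missing peaks at relaxed enrichment. Broad strengthening of weak peaks with induction, particularly over identical DNA, will suggest a global activity difference. Opposing trends between the location classes will be assessed against phosphorylation. Persistently poor signal will prompt an additional dose.

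Sites absent at both levels will remain provisional. Induction may only narrow the gap, and its ability to recover sites favored by low phosphorylation is untested. The design rests on limited correlational evidence, and findings from other groups are mixed. We will therefore check it through ChIP-seq in a kinase-deficient derivative of the more phosphorylated strain, using depletion if deletion is not viable.

Unexplained candidates will be examined for gene absence or promoter divergence. Finally, mutant transcriptomes will identify the targets, possibly a minority, with evidence of direct regulation. Binding seen only at high induction will be reported as capacity to bind.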